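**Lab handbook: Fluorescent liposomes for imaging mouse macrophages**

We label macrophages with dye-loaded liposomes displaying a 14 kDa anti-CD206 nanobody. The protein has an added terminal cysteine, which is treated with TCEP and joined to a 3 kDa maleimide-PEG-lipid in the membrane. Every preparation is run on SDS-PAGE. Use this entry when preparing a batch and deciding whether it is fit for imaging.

1. Limit reduction with 200-fold TCEP to 5 minutes at room temperature or 15 minutes on ice, then spin desalt at once. Fifteen minutes at room temperature can apparently open the buried disulfide too, creating three attachment points.
2. Formulate with 4 mol% each of maleimide-PEG-lipid and methoxy-PEG-lipid. At 8% maleimide, extra thiols are readily captured, while 1–2% can leave most protein uncoupled.
3. React at pH 7.4 for 2 hours at room temperature and overnight at 4 °C. Add 100-fold cysteine over maleimide to stop further coupling.
4. Run the gel before dialysis, beside free nanobody, so that uncoupled protein is still counted.
5. Divide the band's mass gain by 3 kDa to estimate anchors. Bands near 17, 20 and 23 kDa suggest one, two and three. Accept batches dominated by the 17 kDa band, because judging by loss of free protein alone would pass all three.
6. Test CD206-positive and CD206-negative cells, including competition with free nanobody. Gel counts are approximate, and whether extra anchors harm binding is unproven. Recheck these settings whenever the nanobody changes.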